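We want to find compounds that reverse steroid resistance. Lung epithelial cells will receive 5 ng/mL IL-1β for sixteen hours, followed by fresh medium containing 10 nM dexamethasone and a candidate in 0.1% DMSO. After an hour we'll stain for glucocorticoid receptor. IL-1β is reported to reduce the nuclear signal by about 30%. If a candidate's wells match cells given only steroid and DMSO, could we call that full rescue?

**Best answer:** No, because you would be changing two things together: adding a remedy and taking away the insult. Whenever the insult is needed to maintain a defect, its removal can pass for a cure. A long induction doesn't rule this out, since the time taken to establish a state says little about how long it lasts unsupported.

Your candidate arrives in medium that has no IL-1β. Those wells should read near 100% of the steroid-only value even if the compound is inert, so you could end up with a whole library of false rescuers.

The 30% you are borrowing belongs to a different schedule, in which the cytokine is present overnight and throughout the steroid hour. Overnight exposure alone leaves no detectable nuclear deficit, and exposure only during that hour doesn't produce one either. The mechanism is unresolved and the evidence comes from one cell line, so establish the deficit in your own plates.

Put 5 ng/mL IL-1β into the challenge medium with the dexamethasone and candidate. Include continuously exposed wells with DMSO in place of candidate, which should read about 70%, and give every well the same medium changes. Score rescue as a rise above those wells, and only on plates where they show inhibition.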